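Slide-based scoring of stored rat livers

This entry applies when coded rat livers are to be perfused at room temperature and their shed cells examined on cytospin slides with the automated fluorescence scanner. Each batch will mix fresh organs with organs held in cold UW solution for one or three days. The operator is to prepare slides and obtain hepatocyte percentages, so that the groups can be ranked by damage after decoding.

1. Divert the first 100 ml from every liver. Its hepatocyte percentage puts severe injury below moderate injury, and counting on slides does not change what the fluid contains.
2. Recirculate 400 ml of oxygenated, supplemented Williams Medium E via the portal cannula for 3 hours at 21 °C. This collection ranks the groups correctly.
3. Spin a measured volume of it onto slides, so that absolute counts can be calculated.
4. Score whole hepatocytes against all nucleated cells. Percentages also rise when other cells become scarcer, so enter both counts and percentages before decoding.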